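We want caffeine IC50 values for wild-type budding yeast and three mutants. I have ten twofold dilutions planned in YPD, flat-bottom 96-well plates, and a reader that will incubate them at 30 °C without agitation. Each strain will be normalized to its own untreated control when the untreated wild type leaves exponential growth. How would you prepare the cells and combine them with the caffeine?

Each point on your curves will come from a spot measurement of a settled layer. Such a measurement is dependable when one spot resembles the next. If the layer is broken into islands, it also records the luck of their placement.

Thinly seeded yeast make just such islands by dividing where they land. Replicates then disagree more than founder counts predict, and an unrepresentative control distorts every value normalized to it. You could lose a real shift in IC50.

Give the cells enough neighbors to grow into a continuous lawn. Dilute log-phase cultures to OD600 0.02, using a standard spectrophotometer, and combine 100 µL with 100 µL of double-strength caffeine. Pipette gently three to six times. That gives 0.01 in 200 µL. Pilot this alongside a higher and a lower density, in at least four wells each, and use the lowest with uniform lawns and overlapping curves. In the assay itself, inspect treated wells that grew, and increase the inoculum if you find separate colonies.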